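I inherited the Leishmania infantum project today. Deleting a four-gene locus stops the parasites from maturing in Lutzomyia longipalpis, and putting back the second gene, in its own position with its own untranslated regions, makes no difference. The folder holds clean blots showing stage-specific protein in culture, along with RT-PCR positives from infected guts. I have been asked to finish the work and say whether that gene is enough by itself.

I am tempted to answer no, but that assumes the parasites had the protein while they were in the fly. Nothing in the folder shows this. Leishmania controls expression mostly after transcription, and even a native-site construct can behave in a flask, make RNA in the gut, and give no detectable protein there. The evidence for that is narrow and qualitative, so I can't guess the odds. I have to look at our own line.

First, I need an add-back of the entire locus with its order and spacing preserved, ideally at matching copy number. Piecing it together from separate constructs might not rescue. I'll infect flies with it alongside wild type, the deletion and the single-gene line.

Second, I'll dissect the gut region where wild type makes the protein, on days when it does so. If expression begins before the lines part ways developmentally, I want that early sample too.

Third, I'll use immunofluorescence, since the cells will be few and of mixed stages. Cultured add-back cells get the same staining and microscope settings. I won't substitute sugar medium or gut homogenate for flies, because either can miss the loss.

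Fourth, I'll set background on deletion cells from guts and assign stages by shape, without consulting the stain. Then I'll compare brightness and the proportion of positive cells within each stage.

Fifth, I'll accept the construct only if protein appears at the right stage and place, at levels comparable to the rescuing whole-locus line.

If it passes and still fails to rescue, I can call the gene insufficient in this background. If it is dark in stages where controls stain, I'll suspect the construct. If it never reaches those stages, the missing protein could be either the reason for the arrest or its result. Both dark outcomes get written up as "did not rescue, sufficiency unresolved." I could then try another design, remembering that unregulated episomal expression can mislead too.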